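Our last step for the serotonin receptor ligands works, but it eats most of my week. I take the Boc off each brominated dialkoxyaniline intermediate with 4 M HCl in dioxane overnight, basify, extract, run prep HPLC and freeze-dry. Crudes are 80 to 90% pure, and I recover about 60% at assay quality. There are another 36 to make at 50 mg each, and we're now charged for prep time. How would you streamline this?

I'd isolate them directly as salts and reserve prep for the failures. Salts usually suit the assay, and these electron-rich anilines keep better that way.

Dissolve each in about 0.5 mL of dioxane or ethyl acetate, add 10 to 20 equiv of 4 M HCl in dioxane, and check by LC-MS after an hour or two, since overnight may be creating impurities. Add 5 to 10 mL of ether or MTBE, centrifuge, decant, wash twice and dry under vacuum. Run twelve at a time in tared tubes.

Try three varied compounds first, checking their Boc precursors too. If the impurities are already there, a silica plug at that stage is your easiest purification.

Also check your old crude traces for ions 78 and 44 below the product's ⁷⁹Br ion. HCl can replace bromine with hydrogen or chlorine on some very electron-rich rings, probably through reversible debromination. If you see those, try HBr, which avoids introducing chlorine: slowly add 4 equiv acetyl bromide in dry methanol at −60 °C, warm to room temperature until complete, and evaporate to the hydrobromide. It may not suit your Boc series, so test one first.

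For gums or samples below 95%, reslurry in warm isopropanol or acetonitrile. Alternatively, load onto a 1 g SCX cartridge, wash with methanol and elute with 2 M ammonia in methanol. That removes only nonbasic impurities, so closely related amines will still need reversed-phase flash or prep. For those, evaporate and inject the salt in aqueous methanol, skipping the extraction.

Check for residual dioxane by NMR, and set stock concentrations by quantitative NMR because acid content can vary. Run one previously tested ligand through the new process to confirm that its potency matches.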